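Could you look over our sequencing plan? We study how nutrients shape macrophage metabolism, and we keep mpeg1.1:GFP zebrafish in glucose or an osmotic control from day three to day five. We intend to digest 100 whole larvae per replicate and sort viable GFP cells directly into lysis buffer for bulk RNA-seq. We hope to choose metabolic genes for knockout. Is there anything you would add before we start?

I would add an independent test of which cells you are collecting. Your gate also captures other cells that express *mpeg1.1* in five-day larvae: metaphocytes (*cldnh*, *epcam*), dendritic-like cells (*flt3*, *hepacam2*), NK-like cells (*eomesa*, *gata3*) and neutrophils (*mpx*, *lyz*). Filtering autofluorescence keeps them. Should glucose alter the mixture, you could spend months knocking out another cell type's gene.

First, breed in a red *mfap4* reporter, plus a differently colored neutrophil reporter if available. Take live singlets carrying both macrophage colors and reject labeled neutrophils.

Next, verify this sensible but unconfirmed strategy in your fish. Measure the markers above by qPCR in dual-labeled, green-only and total green cells. You want depletion in the dual-labeled sample, particularly of dendritic-like markers, which may survive the extra selection. Use in situ hybridization to count stragglers and to look for macrophages you excluded.

Finally, hold the gates constant and review those markers in every library. If dual labeling disappoints, sequence single cells and add up macrophage counts for each biological replicate.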